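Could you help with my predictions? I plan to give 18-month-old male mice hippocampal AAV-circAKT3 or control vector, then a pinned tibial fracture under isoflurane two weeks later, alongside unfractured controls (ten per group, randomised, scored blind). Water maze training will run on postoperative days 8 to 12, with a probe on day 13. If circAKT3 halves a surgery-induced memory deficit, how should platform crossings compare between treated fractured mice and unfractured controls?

Let's start with what produces a platform crossing: the mouse has to remember the location and swim there. We have an old animal with a pinned leg, so could poor swimming pass for forgetting? If crossings scale roughly with distance swum, we would need about 20% slower swimming to lose 20% of them. The bone will still be healing on day 13, but the pin stabilises it, water unloads it, and mice generally use the limb within days. Slowing on that scale is unlikely, and we can check speed and target quadrant preference from the same tracks.

What about the hippocampal injection? We have 22 days of recovery before training, which also allows AAV expression to build. Lasting motor impairment is unlikely, and the control vector group shares the procedure.

So we draw three bars, with unfractured controls highest, fractured vector controls lowest and treated fractured mice about midway. As an illustration, if controls average four crossings and surgery lowers that to two, we expect about three with circAKT3. Treated mice should therefore cross somewhat less often than unfractured controls. With ten per group, that gap may not reach significance, which would not establish full rescue.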